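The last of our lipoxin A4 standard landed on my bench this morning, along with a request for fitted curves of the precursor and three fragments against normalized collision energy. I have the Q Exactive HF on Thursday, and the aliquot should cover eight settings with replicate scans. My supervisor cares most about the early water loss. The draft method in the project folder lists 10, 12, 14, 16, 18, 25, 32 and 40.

Five of those settings could give me the same spectrum. Mediator curves on the HF are often flat up to about 18, and I can't assume that a fragile lipoxin is exempt. That would leave four distinct energies, too few for a four-parameter curve such as the shifted log-normal.

I'll start with replicates at 10, 18 and 20, because the edge needs checking for this compound. A real difference between 10 and 18 would justify lower points, while agreement among all three would send me higher. If only 20 differs, my full list becomes 10, 18, 20, 22, 24, 27, 32 and 40. That puts the close spacing where the water loss can actually change.

Afterward I'll extract ions within 5 ppm, normalize to each scan's summed intensity, and fit each ion from the edge upward, checking residuals at both ends. My plotted predictions will stop at the edge. If the water-loss ion already exceeds the precursor on the plateau, I'll tell my supervisor that the crossover is unresolved.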